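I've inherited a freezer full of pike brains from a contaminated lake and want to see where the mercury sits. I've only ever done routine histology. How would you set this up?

I'd map frozen sections by laser ablation ICP-MS, with you doing the sectioning and a facility doing the mapping. Most mercury in pike is likely to be methylmercury, which the usual histological method, autometallography, doesn't show. You could get blank slides from heavily contaminated brains.

Keep everything frozen and unfixed for now, since processing can remove or move mercury, and pilot about six fish, ideally adding a couple from a clean lake.

- Halve each brain along the midline while frozen. Send one half for total mercury and, if there is enough tissue, methylmercury. Ask how much they need first, as pike brains are small.
- Cut the other half sagittally at 15 to 20 µm in a cryostat at about minus 18 °C, using minimal OCT and a fresh blade per fish. Air-dry the sections on slides and leave them unstained, without coverslips.
- Stain neighbouring sections with cresyl violet or H&E to identify the telencephalon, optic tectum, cerebellum and brainstem. Expect ice damage, though regional anatomy usually survives.
- Map mercury and selenium at about 50 µm, then selected areas on another section at 10 to 20 µm. Ask for matrix-matched standards and a check on mercury carryover. Allow several hours per section.

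If speciation shows appreciable inorganic mercury, add autometallography to see which cells hold it. Briefly fix the sections and develop them for about 60 minutes at 26 °C in the dark. The standard mix is 60 ml of 50% gum arabic, 10 ml of citrate buffer at about pH 3.7, 0.85 g hydroquinone in 15 ml water and, added last, 0.11 g silver lactate in 15 ml water. Rinse, then stop with 5% sodium thiosulphate for ten minutes. Use acid-washed glassware and a known positive, and start dissolving the gum five days ahead.

If laser time is too expensive, dissect the main regions and measure each on a direct mercury analyser. Track down the fish lengths or ages too, because mercury rises strongly with both.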